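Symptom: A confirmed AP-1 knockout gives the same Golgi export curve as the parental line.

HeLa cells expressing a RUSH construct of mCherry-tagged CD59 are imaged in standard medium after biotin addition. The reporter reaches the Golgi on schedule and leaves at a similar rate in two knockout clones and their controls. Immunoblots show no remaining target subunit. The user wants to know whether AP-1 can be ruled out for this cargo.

It cannot be ruled out yet. Microtubule-dependent tubules can remove apparently unsorted cargo quickly enough to hide the defect. Repeat the experiment on all lines with and without 10 µM nocodazole, added four hours before biotin and maintained. Verify that controls still export. Fit each post-peak decline with F(t) = A·exp(−t/τ) + C, and calculate τ(knockout)/τ(control). A ratio that increases in nocodazole suggests a bypass and a role for AP-1 in microtubule-independent export. With microtubules intact, also release a normally separate cargo, such as VSVG, and look for shared tubules, which suggest failed sorting.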